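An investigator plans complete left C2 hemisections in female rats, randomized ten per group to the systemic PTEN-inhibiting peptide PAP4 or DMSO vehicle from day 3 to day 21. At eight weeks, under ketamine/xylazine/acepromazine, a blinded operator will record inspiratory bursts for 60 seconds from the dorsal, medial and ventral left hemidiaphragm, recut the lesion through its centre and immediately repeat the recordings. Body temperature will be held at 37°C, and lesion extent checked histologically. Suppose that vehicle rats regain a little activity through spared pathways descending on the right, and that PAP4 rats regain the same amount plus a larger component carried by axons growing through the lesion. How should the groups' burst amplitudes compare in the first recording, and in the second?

I picture two routes to the left phrenic motor neurons, which lie at about C3 to C5. One descends on the intact right side and crosses below the injury, and both groups have it equally. The other runs through the C2 lesion and exists only in the PAP4 rats. A cut through the lesion's centre should sever the second and spare the first.

My main hesitation is the immediate repeat recording. Could spinal shock silence the motor neurons regardless of which route drives them? To spoil the comparison, it would have to suppress much of the spared activity too. But shock largely reflects abrupt loss of descending input, and these neurons lost most of their left-sided input eight weeks earlier. The blade passes mainly through scar, above the motor pool, while rhythmic drive from the right continues. I would expect a modest disturbance at most. The vehicle rats also test this directly, since persistence of their small bursts would argue against general suppression.

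I also consider the cut straying across the midline. That could reduce the spared component, but it would require real damage to the right-sided pathways, which is unlikely when following the existing lesion and should be visible histologically.

So in the first recording, I expect clearly larger bursts in PAP4 rats than in vehicle rats. Since the added component exceeds the shared one, amplitudes would be more than double if the contributions add roughly linearly, although the gap may vary among dorsal, medial and ventral regions. In the second recording, PAP4 amplitudes should fall to about the vehicle level, while vehicle amplitudes change little. Both groups should retain small, similar inspiratory bursts, with the treatment advantage gone.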